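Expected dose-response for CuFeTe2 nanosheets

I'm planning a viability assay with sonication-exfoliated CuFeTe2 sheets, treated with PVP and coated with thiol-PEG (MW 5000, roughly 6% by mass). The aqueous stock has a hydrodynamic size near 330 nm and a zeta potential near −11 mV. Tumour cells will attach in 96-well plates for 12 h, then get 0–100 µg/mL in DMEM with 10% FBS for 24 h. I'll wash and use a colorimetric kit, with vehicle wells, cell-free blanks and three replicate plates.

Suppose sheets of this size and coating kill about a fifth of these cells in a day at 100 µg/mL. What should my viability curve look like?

A typical colorimetric kit measures dye reduced by metabolically active cells, but the reader also registers any dark nanosheets left in the well. Washing removes suspended material, and cell-free blanks account for sheets stuck to plastic and their reaction with the dye. Only cell-associated material escapes that correction. If nothing died, it could lift apparent viability slightly above 100%.

To hide the stated killing, it would need to contribute about 0.2 absorbance units against a control near 1. A 100 µL well receives 10 µg at the top dose, which would give very roughly 0.3 to 0.6 if all of it remained. Retention of 5 to 10% would add only about 0.02 to 0.06, enough to soften the decline without erasing it. Reading the washed wells before colour develops allows this to be subtracted.

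Aggregation in medium could increase settling and cell contact, and −11 mV provides little electrostatic protection. However, these sheets are stabilised mainly by PEG and PVP, which tolerate salt, and adsorbed serum proteins often help. Gross clumping is therefore unlikely, and modest clustering is already reflected in the assumed killing under culture conditions.

The curve should be a shallow decline from 100% in vehicle wells to about 80% at 100 µg/mL, perhaps reading a few points higher because of retained material. Low doses will probably be indistinguishable from vehicle, and roughly 90% at 50 µg/mL is reasonable, although one endpoint does not fix the shape. No full sigmoid should appear, and the IC50 should be reported as greater than 100 µg/mL.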